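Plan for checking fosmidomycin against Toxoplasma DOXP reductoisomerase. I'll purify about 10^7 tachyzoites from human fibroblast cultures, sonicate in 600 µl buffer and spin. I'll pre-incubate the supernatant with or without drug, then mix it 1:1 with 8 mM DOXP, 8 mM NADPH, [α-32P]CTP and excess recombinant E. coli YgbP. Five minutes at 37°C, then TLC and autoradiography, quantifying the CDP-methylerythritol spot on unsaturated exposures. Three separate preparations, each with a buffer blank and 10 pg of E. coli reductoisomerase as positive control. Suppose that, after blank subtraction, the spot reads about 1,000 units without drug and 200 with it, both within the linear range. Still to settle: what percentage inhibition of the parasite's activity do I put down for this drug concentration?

The assay is coupled. Reductoisomerase converts DOXP to methylerythritol phosphate using NADPH, and YgbP then uses the labelled CTP to make CDP-methylerythritol. With YgbP in excess and the readings in the linear range, spot intensity tracks reductoisomerase activity. The buffer blank removes any signal from the reagents, including activity carried in with the YgbP, and the E. coli enzyme confirms that the coupling works and marks the product's position.

Some fibroblast material will come through with the tachyzoites, so could it be making part of the spot? It would have to produce methylerythritol phosphate, but human cells make isoprenoids through the mevalonate pathway and have no DOXP reductoisomerase. Host enzymes can turn CTP into other labelled compounds, but those are different products for the TLC to separate, and the same lysate is used with and without drug. Host carryover is therefore no reason to correct the figure or to doubt that the activity is the parasite's.

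Both readings are already blank-subtracted, so the remaining activity is 200/1,000, or 20%, and inhibition is 100 × (1 − 0.20). I'll calculate this for each preparation against its own drug-free control and give the mean and spread, noting the final drug concentration after the 1:1 mix.

The value to put down is about 80% inhibition of Toxoplasma DOXP reductoisomerase activity at this fosmidomycin concentration.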